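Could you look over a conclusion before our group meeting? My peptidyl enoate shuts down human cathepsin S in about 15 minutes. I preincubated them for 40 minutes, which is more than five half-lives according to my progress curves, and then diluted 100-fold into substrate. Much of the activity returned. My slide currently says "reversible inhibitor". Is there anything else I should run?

Progress curves count temporarily and permanently inhibited enzyme alike, so their half-lives cannot tell you when inhibition becomes irreversible. Your enoate might need hours. Change the slide to "undetermined", then repeat the dilution after 1 and 12 hours of preincubation, provided both reagents last. Divide each final rate by that of an equally aged vehicle control, since the enzyme also decays unaided. Substantial, stable recovery supports reversibility over that period. Recovery falling towards zero suggests slow irreversible inactivation, which you should check by native mass spectrometry after removing free inhibitor.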